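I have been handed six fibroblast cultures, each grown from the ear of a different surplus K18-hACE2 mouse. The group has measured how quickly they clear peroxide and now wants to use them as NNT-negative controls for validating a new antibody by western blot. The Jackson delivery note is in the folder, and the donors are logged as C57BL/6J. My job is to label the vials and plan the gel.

What tells me these cells are negative? I have only the paperwork. K18-hACE2 started partly from SJL/J, which has working Nnt, and neither buying direct nor backcrossing guarantees the deletion. I could reject a good antibody for detecting real protein.

I will extract DNA from every culture and run PCR that distinguishes the intact and deleted alleles, since one donor cannot speak for another. Only deletion homozygotes get labeled negative. Cultures with an intact copy should give full-length NNT and cannot be called pure C57BL/6J. If all six are carriers, I need other controls.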